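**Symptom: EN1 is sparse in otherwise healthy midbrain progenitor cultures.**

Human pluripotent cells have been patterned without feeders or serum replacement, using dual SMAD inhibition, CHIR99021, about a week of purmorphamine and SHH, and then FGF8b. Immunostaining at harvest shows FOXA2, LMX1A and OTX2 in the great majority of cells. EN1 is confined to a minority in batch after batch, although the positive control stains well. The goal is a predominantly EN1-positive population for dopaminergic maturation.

The usual response is to treat Hedgehog signaling as settled by the FOXA2 stain and adjust only WNT and FGF8. This overlooks the duration of purmorphamine treatment. The three abundant markers reach their plateau ahead of full midbrain identity, so they can look equally good whether or not exposure was sufficient. Maintaining purmorphamine throughout patterning can increase EN1-positive cells substantially, whereas changing FGF8 alone may achieve little.

**Confirm the cause.**

1. Divide a culture between your current withdrawal day and 2 µM purmorphamine from day 1 until harvest.
2. Hold all other inputs constant. Fix on the same day, because the EN1 fraction continues to grow after day 13.
3. Determine the proportion of all nuclei positive for both EN1 and LMX1A. Do not rely on transcripts, which can increase without additional positive cells.
4. Complete at least three differentiations, and retain the consistently better schedule if FOXA2 and OTX2 are preserved.
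5. Refine harvest day and the late CHIR boost in separate experiments afterward.

**If rebuilding the protocol, start here.** On day 0, supply 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR in Neurobasal with B27. Adjust CHIR to reduce OTX2 transcripts modestly without inducing GBX2. Wait until day 1 to add 2 µM purmorphamine and 100 ng/mL SHH, since earlier addition can lower LMX1A or make batches more variable. Withdraw SB431542 on day 5, introduce 100 ng/mL FGF8b on day 9, and increase CHIR to 7 µM on day 11. Maintain purmorphamine, SHH, FGF8b and CHIR through day 16.

**Verify the result.** EN1 is shared with anterior hindbrain, so require OTX2 co-expression and low GBX2 and KROX20. Check matured TH-positive neurons for EN1 and FOXA2.

**Know the limits.** This remedy has not been widely replicated, and its benefit may differ without SHH protein, FGF8b or the CHIR boost. It may add little where an early WNT boost already gives high EN1.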